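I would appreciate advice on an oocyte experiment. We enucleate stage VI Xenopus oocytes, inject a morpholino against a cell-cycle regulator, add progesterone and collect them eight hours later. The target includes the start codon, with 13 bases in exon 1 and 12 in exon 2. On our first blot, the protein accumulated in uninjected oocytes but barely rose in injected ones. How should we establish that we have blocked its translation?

Repeat the blot alongside oocytes given an equal dose of control morpholino, all from the same female and all enucleated and treated with progesterone together. This comparison matters most because uninjected cells do not control for the injection or the oligo load.

In a transcribing cell, your target's position would call for more work. An oligo that bridges two exons can cause retention of the intron between them with only about 12 bases paired, and one inside an internal exon can cause skipping, even at the start codon. You would then look for both by RT-PCR. However, you remove the nucleus before injecting. Your oligo meets only stored maternal mRNA that has already been spliced, and no new pre-mRNA is being made, so you need no splicing assay.

Carry on with the standard plan. Normalise to a stable loading control, include a sample taken before progesterone, and repeat with oocytes from other females. Confirm the effect with a non-overlapping morpholino. If both oligos prevent accumulation and the control does not, report blocked translation.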